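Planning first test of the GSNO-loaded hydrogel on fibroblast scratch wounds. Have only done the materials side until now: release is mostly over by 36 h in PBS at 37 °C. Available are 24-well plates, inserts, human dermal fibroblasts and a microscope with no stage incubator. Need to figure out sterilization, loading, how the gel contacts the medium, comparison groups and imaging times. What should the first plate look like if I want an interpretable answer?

I'd grow the fibroblasts in the wells and suspend the gel above them in inserts, so it can't touch the scratch. Use six groups of four wells: empty insert, blank gel, three GSNO loadings, and free GSNO matching the middle dose. Loadings equivalent to 10, 100 and 500 µM if fully released into the well are a reasonable start. Your key comparison is loaded versus blank gel. Give the blank gel wells identical handling, and spread groups across the plate.

Make the gels aseptically from 0.22 µm filtered solutions, since heat and UV destroy GSNO. If the polymer won't filter, sterilize it first and add freshly filtered GSNO afterwards. Cast about 50 µL per insert on the day, protected from light. With 6.5 mm inserts, use 600 µL of medium below and 100 µL above, checking that it reaches the membrane.

Seed about 60,000 cells per well and grow to confluence, usually two days. Switch to 1% serum overnight to limit proliferation, scratch with a 200 µL tip, rinse twice and add fresh 1% serum medium. Take baseline images, then add the inserts and leave the medium unchanged.

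Image again at 12, 24 and 36 hours, with 24 hours as the primary endpoint. You don't need a stage incubator if each session stays under about ten minutes. Rule lines under the plate beforehand and scratch across them so you can find the same two fields, and park the inserts in a spare plate of warm medium while imaging. Measure percentage area closed, averaged per well.

Finish with a live/dead stain, because toxicity can look like slow migration. Also check release in cell-free medium, where it may differ from PBS.

If you can, practise on a spare plate with 1% and 10% serum to confirm you can detect faster closure, aiming for half-closed controls at 24 hours. Repeat any promising dose in three independent experiments, adding spent gel to test for breakdown product effects.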